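To raise amino acids inside cells and stimulate the growth regulator mTORC1, researchers often stop protein synthesis with cycloheximide. Unstable proteins then go unreplaced, including one that restrains mTORC1, which possibly exaggerates the response. Feeding amino acids directly to starved cells avoids the ambiguity.

To measure autophagy, the cell's self-digestion, researchers block its last step and count accumulating reporter spots. With long exposure, counts can shift even in cells that lack the pathway, possibly through unrelated disturbances. Each method uses a drug to stand for a single change, although it may make several that reach the readout.

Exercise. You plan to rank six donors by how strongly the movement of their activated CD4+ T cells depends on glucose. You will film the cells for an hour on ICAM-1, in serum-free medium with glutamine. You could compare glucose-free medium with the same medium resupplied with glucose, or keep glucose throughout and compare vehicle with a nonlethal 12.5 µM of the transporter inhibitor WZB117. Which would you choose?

Solution. The second design lets a drug represent glucose shortage, so any other way it slows cells joins the score. WZB117 corresponds to cycloheximide, and slowing from impaired respiration to spots unrelated to autophagy. A donor whose cells rely heavily on respiration could wrongly rank as highly glucose-dependent.

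Choose withdrawal and add-back, which changes the nutrient directly. WZB117 can lower oxygen consumption in these cells from 1 µM, probably off-target, while full glycolytic inhibition arrives only near 100 µM. Shortening exposure, which can help with autophagy, is unlikely to help here, because respiration can drop within minutes.

Published experience is mixed, so check your own cells before using the drug. Titrate 1–100 µM, measuring respiration for 25 minutes without glucose and then acidification with 1 g/L glucose. Demand strong glycolytic inhibition with respiration and viability matching vehicle across donors, and expect that every dose may fail.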